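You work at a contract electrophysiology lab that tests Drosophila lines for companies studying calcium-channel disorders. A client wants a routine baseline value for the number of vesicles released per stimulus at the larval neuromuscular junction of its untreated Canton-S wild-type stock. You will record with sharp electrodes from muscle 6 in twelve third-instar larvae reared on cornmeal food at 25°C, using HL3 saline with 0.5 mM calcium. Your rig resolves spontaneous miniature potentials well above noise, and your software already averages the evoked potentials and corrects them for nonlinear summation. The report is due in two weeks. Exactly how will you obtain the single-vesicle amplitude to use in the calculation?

Quantal content is a ratio, so I need the numerator and denominator to reflect the same vesicles seen under the same conditions. Spontaneous miniatures recorded in the same fiber as the evoked responses share the electrode, saline, input resistance and resting potential. Those vary between preparations, which favors calculating the ratio fiber by fiber over using one pooled miniature amplitude.

Is there any reason a spontaneous vesicle would misrepresent an evoked one here? Spontaneous and evoked release can favor different active zones, and muscle 6 receives two excitatory inputs with somewhat different quantal sizes. That makes the result an estimate for the combined junction, but this is exactly what a conventional baseline means. These are untreated wild-type larvae on ordinary food, with no mutation or drug to suggest an unusual separation between the two kinds of release.

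I should also consider an error common to all twelve animals, since their agreement would not reveal it. Losing small events in noise would inflate the miniature mean and lower every estimate, but my rig resolves them well. Overlapping events are uncommon at a few per second, and the small, slow ones from electrically coupled neighbors are recognized in normal event detection. The amplitude distribution is skewed, yet the mean remains appropriate because the evoked response is a sum of quanta.

Nonlinear summation affects the evoked potential and is already corrected, while it is negligible for miniatures of about a millivolt. Counting failures would add nothing, because at 0.5 mM calcium this junction should hardly ever fail.

I will record spontaneous miniatures for about two minutes in each muscle 6 fiber, during the same impalement as its evoked responses, and use the mean peak amplitude of at least 100 events. I will divide that fiber's corrected mean evoked amplitude by this value, then average across the twelve larvae. I am confident the standard method is right here.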